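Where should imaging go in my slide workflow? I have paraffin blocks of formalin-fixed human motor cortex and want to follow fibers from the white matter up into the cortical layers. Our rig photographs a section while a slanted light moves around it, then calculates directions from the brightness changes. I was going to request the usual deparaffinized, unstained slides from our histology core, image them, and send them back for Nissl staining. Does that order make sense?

**Best answer:** Image them while they are still in paraffin. Wax probably increases refractive index contrast around fibers. After xylene, white matter remains measurable, but cortical orientations sink into noise, and staining only partly restores them.

Request 5 µm sections, dried below the wax's melting point, with no solvents or solvent-based mountant. Set a fixed exposure on the waxed section, then scan a full circle in 10–15° steps with illumination at about 45°. Inspect the cortical map before ordering Nissl. The evidence is limited and mostly qualitative, so confirm that directions recur in adjacent sections.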